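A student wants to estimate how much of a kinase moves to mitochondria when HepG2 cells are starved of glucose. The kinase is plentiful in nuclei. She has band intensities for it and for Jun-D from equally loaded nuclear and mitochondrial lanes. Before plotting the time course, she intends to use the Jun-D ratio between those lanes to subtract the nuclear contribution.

Let f be the share of protein in the mitochondrial lane that came from nuclei. A marker with nuclear signal N gives a mitochondrial signal M = fN + R, where R comes from molecules residing in mitochondria. Hence M/N = f + R/N.

For Jun-D in HepG2, R is positive and unknown. Her ratio therefore overstates carryover, and she would subtract too much kinase.

For histone H3, R is effectively zero, so M tracks stray chromatin. She should reprobe for H3, confirm a strong nuclear band, and plot only preparations with virtually no mitochondrial H3 after long exposure.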